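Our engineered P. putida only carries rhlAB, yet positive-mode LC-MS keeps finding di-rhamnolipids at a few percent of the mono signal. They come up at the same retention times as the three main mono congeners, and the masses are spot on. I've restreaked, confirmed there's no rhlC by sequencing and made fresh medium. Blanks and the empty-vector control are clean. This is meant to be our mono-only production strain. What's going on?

Your strain is very probably mono-only, and the di ions are forming in the electrospray source. The mechanism isn't proven, but rhamnose released during ionisation probably attaches to intact mono molecules, giving exactly the di formula. Retention is the giveaway, because real di-rhamnolipids normally elute earlier than their mono partners on C18. Your controls are clean because they contain no mono-rhamnolipid to react.

An afternoon's injections should settle it:

- Run a di-rhamnolipid standard or commercial mixture, alone and spiked into your extract. A separate, earlier peak shows where real product would appear. This is the most decisive check.
- Inject pure mono standard at a similar concentration. The same di signal under its peak shows that your strain isn't needed to produce it.
- Dilute your extract tenfold and a hundredfold. A falling di to mono ratio supports a source reaction, although a steady ratio doesn't exclude one.
- Repeat in negative mode, watching m/z 503.323 and 649.380 for the C10-C10 pair.

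If the di standard also coelutes with the mono, flatten the gradient until they separate before drawing conclusions. Only a resolved peak at the di retention time would justify revisiting the biology. Don't rely on MS/MS, as the artefact can show convincing sugar losses.

For routine work, use diluted samples, in negative mode if that proves cleaner, and integrate only at the authentic di retention times. If nothing appears there, report di-rhamnolipid as below your measured detection limit.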